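An outcome can outlive its usual cause if something else also produces it. I met this twice in today's reading.

Bacteria lacking their transferrin receptor can still grow on that iron-carrying protein when the plate contains little chelator. Another transporter probably collects iron that leaks out, so growth gives the misleading impression that the receptor hardly matters.

Lamins, which form a mesh lining the nucleus, can remain at its rim despite a mutation that spoils assembly. Their lipid anchor keeps them there, and the defect may become obvious only when the anchor is removed as well.

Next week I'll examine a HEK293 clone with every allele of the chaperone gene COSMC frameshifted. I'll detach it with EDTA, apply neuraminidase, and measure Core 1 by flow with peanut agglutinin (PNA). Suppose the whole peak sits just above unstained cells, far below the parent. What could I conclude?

Again one component is gone and I see only the outcome, which a second component could sustain. The shifted peak would be my growing patch or glowing rim. Unedited contaminants should form a bright minority instead, but settling on cross-reactivity could overstate the loss.

Such weak staining is probably real Core 1, because the presumed pseudogene COSMC2 appears to chaperone C1GALT1 inefficiently. I could write "strongly reduced", but not "absent". To go further, I'll use a C1GALT1 knockout for background and delete COSMC2 in my clone with gene-specific guides. A fall to background would implicate it.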